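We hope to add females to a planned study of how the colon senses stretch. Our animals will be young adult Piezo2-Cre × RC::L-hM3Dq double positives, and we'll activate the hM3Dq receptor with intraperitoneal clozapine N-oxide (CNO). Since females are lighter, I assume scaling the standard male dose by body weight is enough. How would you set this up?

Weight scaling won't protect them. At 1–3 mg/kg, males of your cross live and females die. Female breathing turns labored once you exceed approximately 0.01 mg/kg, and no safe working dose is established.

Use animals with Piezo2-Cre alone, and deliver retrograde Cre-dependent hM3Dq virus into the colonic muscle. After two months, measure sensitivity before and after 2 mg/kg CNO, keeping an eye on breathing. Females escape the respiratory problem this way. Expect sensitization in males and none detectable in females, although a subtle change could be missed. Enroll both sexes, confirm expression afterward, and test whether sex alters the treatment effect.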